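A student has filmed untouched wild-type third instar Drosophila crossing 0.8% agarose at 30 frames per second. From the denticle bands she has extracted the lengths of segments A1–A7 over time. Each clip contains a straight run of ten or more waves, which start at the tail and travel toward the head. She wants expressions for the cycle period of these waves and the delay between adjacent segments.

Timing estimates need several consecutive cycles. These are lacking when the subject is backward crawling, which is so rare and brief that one ties a floss filament around the thorax to sustain it. Her waves run from tail to head, however, so they are forward waves, and she has plenty. The recordings can be analyzed as they are.

Suppose every segment repeats the same contraction at frequency f, a time d after the segment behind it. The main oscillation in the segment k places ahead of A7 is then

x(t) = a cos[2πf(t − kd)].

This repeats every 1/f seconds, so the dominant frequency of A7 gives the period, T = 1/f.

The shift kd occupies a fraction fkd of a cycle, making the phase lag φ = 360fkd degrees. Rearranging gives

φ/(360f) = kd.

She should therefore obtain φ from each segment's multitaper coherence with A7 at f, confirm that the coherence is significant, unwrap the phases, and regress φ/(360f) on k. The slope's magnitude is d. For forward crawling, T should be around one second.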